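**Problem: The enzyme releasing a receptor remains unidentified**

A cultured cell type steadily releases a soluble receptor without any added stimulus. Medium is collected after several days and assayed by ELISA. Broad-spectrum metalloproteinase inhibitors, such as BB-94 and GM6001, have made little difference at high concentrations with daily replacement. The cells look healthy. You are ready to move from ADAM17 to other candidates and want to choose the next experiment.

**Possible cause:** ADAM17 may still be responsible. These compounds can spare most long-term, basal shedding even where the enzyme contributes substantially. Nobody knows why. Inhibition may be incomplete, cleavage may happen somewhere the drugs reach poorly, or ADAM17 may act indirectly. Blocking phorbol-induced release of another substrate does not validate them for your assay.

**Remedy:** Let stable depletion settle the matter.

1. Introduce at least two independent ADAM17 shRNAs by lentivirus, initially at one infectious unit per cell with magnetic assistance. Transient siRNA may fade too soon. Carry non-targeting, empty-vector and untransduced controls.
2. Allow 48 hours each for expression, puromycin selection and recovery. Adjust puromycin from about 1.2 µg/ml using a kill curve.
3. Change the medium and collect it 72 hours later. Verify depletion by western blot at both times, distinguishing ADAM17 from flanking nonspecific bands.
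4. Assay the medium, since cellular receptor may stay level when shedding drops. Divide by cell number and compute 1 − (knockdown ÷ non-targeting control). Include at least two isolates and three biological replicates.
5. Give parallel cultures adenovirus carrying TIMP-1, TIMP-2, TIMP-3 or no insert. A response to TIMP-3 only is consistent with ADAM17, though not unique to it.
6. Titrate that virus against caspase-3 activity. A few hundred infectious units per cell of the TIMP-3 vector can trigger apoptosis in two to three days, and ADAM17-depleted cells may tolerate less.

**Reading the outcome:** When both hairpins reduce shedding, it depends on ADAM17, directly or otherwise. When depletion is strong, shedding is unchanged and the confidence interval rules out a meaningful decrease, move on, especially if active TIMP-3 also does nothing. When depletion is poor or the hairpins disagree, repeat with better constructs.

**Caution:** This warning rests on a single substrate and cell type, without confirmed drug activity. Run drugs and hairpins together to gauge the gap in your system.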